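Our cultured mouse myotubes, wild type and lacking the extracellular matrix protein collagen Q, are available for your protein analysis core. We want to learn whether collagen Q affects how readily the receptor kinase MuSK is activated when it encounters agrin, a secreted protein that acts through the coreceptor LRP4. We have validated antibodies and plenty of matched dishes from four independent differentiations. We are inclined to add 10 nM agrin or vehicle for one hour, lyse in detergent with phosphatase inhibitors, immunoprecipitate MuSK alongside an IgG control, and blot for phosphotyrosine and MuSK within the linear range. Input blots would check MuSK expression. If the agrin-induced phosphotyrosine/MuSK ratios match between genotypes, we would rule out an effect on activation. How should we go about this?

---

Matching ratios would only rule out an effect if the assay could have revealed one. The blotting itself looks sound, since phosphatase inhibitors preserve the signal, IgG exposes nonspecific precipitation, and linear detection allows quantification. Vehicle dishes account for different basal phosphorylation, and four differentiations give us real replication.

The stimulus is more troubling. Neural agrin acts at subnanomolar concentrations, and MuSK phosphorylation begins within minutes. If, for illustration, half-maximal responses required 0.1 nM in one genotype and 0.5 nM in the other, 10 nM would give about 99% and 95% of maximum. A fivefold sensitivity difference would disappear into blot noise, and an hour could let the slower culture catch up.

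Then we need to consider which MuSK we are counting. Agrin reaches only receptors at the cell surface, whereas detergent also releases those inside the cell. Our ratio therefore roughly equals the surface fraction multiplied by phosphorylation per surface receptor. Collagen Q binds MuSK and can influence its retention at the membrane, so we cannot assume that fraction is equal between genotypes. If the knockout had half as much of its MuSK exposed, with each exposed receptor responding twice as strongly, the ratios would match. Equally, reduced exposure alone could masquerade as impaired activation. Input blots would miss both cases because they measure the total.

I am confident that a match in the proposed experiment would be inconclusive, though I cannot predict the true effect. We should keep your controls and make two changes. The first is to measure the receptor available before any agrin is added. Stimulation can draw receptors into the cell, possibly at different rates in the two genotypes, so a later measurement would mix availability with the response itself. We have enough matched dishes to label unstimulated cultures with membrane-impermeant biotin, capture on streptavidin and blot for MuSK. The second is to stimulate below saturation and read earlier, so that a sensitivity difference has room to show.

Our plan should therefore be to immunoprecipitate whole-cell MuSK after about 15 minutes with vehicle or 0.01 to 10 nM agrin, alongside those surface measurements. For each differentiation, we would report induced phosphorylation both overall and per starting surface receptor, allowing for any difference in total MuSK. We should verify that cytosolic proteins stay out of the biotinylated fraction and that our surface loading control is stable between genotypes. If the corrected curves overlap within tight intervals, I would be reasonably confident that any effect on activation is small.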